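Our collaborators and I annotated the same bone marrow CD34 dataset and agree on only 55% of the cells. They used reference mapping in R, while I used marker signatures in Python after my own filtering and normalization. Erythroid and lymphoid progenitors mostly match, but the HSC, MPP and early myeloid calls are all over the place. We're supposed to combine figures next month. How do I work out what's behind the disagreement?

Most likely you are drawing different boundaries through a continuum. HSCs, MPPs and early myeloid progenitors share most of their transcriptome, whereas erythroid and lymphoid progenitors have distinctive programs. Mismatched definitions and signature score offsets come next, followed by preprocessing. R versus Python matters little in itself.

Start by joining the annotations on sample and barcode, keeping only shared cells, and making a confusion matrix. Compare definitions too, since their LMPP or CMP may be your MPP. Then merge HSC and MPP, recalculate agreement, and plot the disputed cells on one embedding. Swaps between neighboring labels, with low mapping confidence and small gaps between your top two scores, indicate a boundary problem that coarser labels will fix. A whole group changing names calls for a shared naming scheme.

If you took the highest score_genes score, plot your scores within their groups. One signature winning across all three early states suggests an offset, because binned controls match highly expressed markers poorly. In that case, before settling for coarser labels, rescore all samples together with Adjusted Neighborhood Scoring (ANS), which matches controls to each marker's mean expression, and see whether agreement improves.

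If disagreement instead tracks depth, mitochondrial fraction or donor, run your signatures on their processed cells and their mapping on your filtered raw counts, using the normalization their reference requires. Labels that change within one method implicate preprocessing, so agree on common QC. Differences that persist implicate the signatures, scoring or reference. Check whether cell cycle or stress genes drive your scores, and whether their reference has enough adult marrow CD34 cells, since whole marrow and cord blood references can fit poorly.

Judge the disputed groups on several genes, ideally including some outside your signatures. HLF, AVP, CRHBP and MECOM support HSC identity, while rising MPO, ELANE and AZU1 support myeloid commitment. CD90 and CD45RA protein would help if you have it, but standard RNA counts are no substitute. Mapping to a second reference, such as BoneMarrowMap, is a useful tiebreaker.

For the figures, freeze one cell list, embedding and label table. I would use reference labels where they are confident and supported by markers, and a combined HSC/MPP category where that split stays unstable. Rerun your main comparison under both original annotations now, so you know whether any conclusion depends on the choice.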